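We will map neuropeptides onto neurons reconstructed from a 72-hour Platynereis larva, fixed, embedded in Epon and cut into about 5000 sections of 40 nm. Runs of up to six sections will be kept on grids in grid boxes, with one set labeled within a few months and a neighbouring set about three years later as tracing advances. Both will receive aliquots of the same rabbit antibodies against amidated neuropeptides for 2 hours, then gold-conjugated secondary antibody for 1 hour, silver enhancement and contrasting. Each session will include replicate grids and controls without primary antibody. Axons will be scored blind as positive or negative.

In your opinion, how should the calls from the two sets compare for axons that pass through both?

The first thing I ask is what could happen to a peptide in a cut section over three years. It has already been fixed, dehydrated and enclosed in cured epoxy, and those steps are where I would expect most antigenicity to be lost. Both sets share that history. Afterwards, it sits dry and immobilised, with no active enzymes and little opportunity for hydrolysis. Surface oxidation is possible, and stored paraffin sections do lose some antigens, but short amidated epitopes need no folded structure and are densely packed in vesicles. The first set will also have spent months exposed to air, so any rapid surface change will affect both. To reverse a call, further ageing would have to reduce a clear cluster of gold to near background. I think that is unlikely for well-labelled axons on grids kept clean and dry.

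I also consider drift in the reagents. Properly frozen antibody aliquots normally last for years, while gold conjugates and silver enhancement vary more between sessions. That should mostly alter particle size and density, which a positive or negative score tolerates. The controls without primary antibody will show any added background, and strongly positive axons will show that labelling worked.

Finally, I think about sampling. Six sections span only 240 nm, and dense-core vesicles are unevenly distributed along an axon. A true positive can therefore lack vesicles in one run. This probably causes more disagreement than storage does, but it should go in both directions.

I expect the two sets to agree for the great majority of axons, with no substantial loss of positives at three years. The few mismatches should involve weakly labelled or vesicle-poor profiles, and I would check those for vesicles before treating a negative as meaningful. The plan is reasonable as it stands.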